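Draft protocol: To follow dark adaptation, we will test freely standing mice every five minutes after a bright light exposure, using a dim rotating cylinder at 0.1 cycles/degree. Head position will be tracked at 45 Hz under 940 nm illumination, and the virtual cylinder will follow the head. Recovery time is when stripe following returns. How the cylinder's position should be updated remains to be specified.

Comments: Camera lighting might be expected to spoil dark adaptation, but 940 nm is effectively invisible to mice. What needs thought is that the stimulus pursues its observer. Brisk pursuit can provoke evasion, which brings more pursuit.

Once a mouse can see these stripes, a fast shift that broadens them on one side can make it jerk, probably through a looming response, and so shift them again. Whether this happens with such dim stripes needs checking. If so, agitation could obscure the first stripe following, and recovery would be dated too late. Build in slowness beyond what tracker noise requires:

1. Start with the center at the mean of the latest 30 head positions, about 0.7 seconds.
2. Exempt stripe rotation and scored head angles from this averaging.
3. With live, dark-adapted mice, log head and center, looking for jerks that both follow and cause shifts.
4. Lengthen the window until any such bouts end, and keep it for all animals and time points.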